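Dear Mina,

Three days after a gene editor is delivered with polyethylenimine, the edited share of a cell culture can start to shrink, although the edit is permanent. Probably the edited cells took up the most toxic reagent, and their neighbours outgrow them.

Similarly, dividing T cells infected with an HIV reporter show fewer integrated copies as days pass, probably because cells expressing viral genes fall behind. In both, growth changes who is present before anyone counts. Now to your plan.

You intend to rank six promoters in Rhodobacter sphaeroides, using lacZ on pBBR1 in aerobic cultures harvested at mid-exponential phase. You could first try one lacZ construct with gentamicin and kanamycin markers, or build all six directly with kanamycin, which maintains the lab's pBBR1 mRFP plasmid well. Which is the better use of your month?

Your plasmid carriers are the handicapped cells, and any daughters without a plasmid are the neighbours. If those keep dividing, your promoters will look weak, perhaps the strongest most of all. Unlike the people in those examples, though, you have a drug meant to remove the competitors, so test whether it does.

Run the pilot. In Rhodopseudomonas palustris CGA009, kanamycin maintains pBBR1 with mRFP, yet leaves under one copy per chromosome with lacZ, probably because it kills poorly. Gentamicin is the default there, but for your species that is only grounds for suspicion.

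Time how quickly each drug stops wild type, then plate without drug and allow ten days for survivors. Measure marker copies per chromosome by qPCR in your actual lacZ construct. Choose a drug that stops growth promptly and permanently, and keeps that ratio well above one.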